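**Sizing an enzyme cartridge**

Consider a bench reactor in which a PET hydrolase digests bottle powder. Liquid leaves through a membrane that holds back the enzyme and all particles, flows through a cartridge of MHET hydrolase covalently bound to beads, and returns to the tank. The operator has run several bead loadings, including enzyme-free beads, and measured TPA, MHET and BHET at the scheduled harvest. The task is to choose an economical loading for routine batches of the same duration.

Begin by asking whether the two enzymes can meet. A free MHET hydrolase mixed into a PET digestion can impede it even in small amounts, possibly by obstructing the other enzyme or competing for the plastic. Because the reward for removing MHET comes late, conversion can decline with dose after one day yet show an optimum after two. Reports vary, so anyone using a mixed vessel should check with a time course.

In this reactor, the helper is anchored beyond a membrane and touches neither the PET hydrolase nor the powder. That interference cannot occur, and the measurements already represent the intended harvest. The usual endpoint comparison is sufficient.

Add the moles of TPA, MHET and BHET in the whole liquid volume, including the loop. Multiply by 192.2 g/mol and divide by the PET mass charged to obtain conversion. Multiply conversion by TPA's molar share of the products to obtain TPA yield. Plot yield against bead loading, and select the smallest loading that reaches the plateau and meets the purity specification.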